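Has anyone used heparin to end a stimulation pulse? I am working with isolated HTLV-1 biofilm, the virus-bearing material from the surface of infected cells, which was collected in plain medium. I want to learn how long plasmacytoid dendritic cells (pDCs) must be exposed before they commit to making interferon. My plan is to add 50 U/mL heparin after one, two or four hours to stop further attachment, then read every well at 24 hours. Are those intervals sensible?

Choose a different stopping reagent, and expect heparin to increase the response to this material. Virions remain embedded in isolated biofilm, where they are probably protected from competition, and heparin's long chains may attach the matrix more firmly to pDCs. Your one-hour pulse could really be a full day of stronger stimulation, which you would mistake for early commitment. Heparin present during extraction may loosen the matrix, but yours would arrive afterward.

There is little evidence on the size of the effect, so run a pilot. Split one donor's pDCs among biofilm alone, biofilm with several heparin doses, and biofilm with the envelope's receptor-binding domain, all added at time zero. Include unstimulated cells and a soluble TLR7 agonist with and without each reagent. Read interferon at 20–24 hours, and repeat with other donors.

A usable stop must bring the biofilm response close to background while sparing the agonist response. The receptor-binding domain is a reasonable candidate, but it must pass that test before you choose intervals. If infectivity also matters, assay it independently.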